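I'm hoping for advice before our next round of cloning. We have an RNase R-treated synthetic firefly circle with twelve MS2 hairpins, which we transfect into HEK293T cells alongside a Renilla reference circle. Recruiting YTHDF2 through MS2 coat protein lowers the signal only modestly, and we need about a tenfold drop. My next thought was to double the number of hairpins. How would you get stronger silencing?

Change the effector first, and tether CNOT7 or DCP1A. It is easy to overlook tail and cap factors for an RNA without ends, but each can leave about a tenth of the output or less. Don't pick by enzymatic role: catalytically dead CNOT7 still silences, and DCP2 is no replacement for DCP1A. Transfect capped, tailed fusion mRNA with your target and reference at 6:1:1. After 48 hours, express firefly/Renilla relative to a neutral Flag-tagged coat protein. The evidence covers one synthetic reporter system, so confirm the drop and its dependence on your hairpins.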